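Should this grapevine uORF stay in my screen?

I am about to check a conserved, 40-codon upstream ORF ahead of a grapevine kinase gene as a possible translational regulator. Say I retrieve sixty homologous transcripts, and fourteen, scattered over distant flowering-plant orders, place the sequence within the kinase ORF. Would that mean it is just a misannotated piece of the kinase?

Most people would see fusions in distant orders and discard it. Yet the S-adenosylmethionine decarboxylase uORF, an established regulator, shows that pattern in roughly one transcript record in four.

Calculate fused / (fused + separate) instead, using ten or more transcripts, and retain conserved candidates under 0.3. That threshold keeps known plant regulators, without being proven better than alternatives. Yours would give 14/60, or 0.23. Suspected protein fragments can land there too, so passing does not establish regulation. Keep it in the screen, flagged as unsettled.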